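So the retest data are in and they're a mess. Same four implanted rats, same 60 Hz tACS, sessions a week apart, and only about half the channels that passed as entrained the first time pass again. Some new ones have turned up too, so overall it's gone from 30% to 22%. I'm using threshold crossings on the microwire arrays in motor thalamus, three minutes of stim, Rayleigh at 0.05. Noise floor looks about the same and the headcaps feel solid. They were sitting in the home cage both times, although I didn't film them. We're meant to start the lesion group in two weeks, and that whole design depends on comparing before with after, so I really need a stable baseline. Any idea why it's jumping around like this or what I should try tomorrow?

My best bet is borderline channels flipping across p = 0.05, helped by changes in arousal and in which neurons each wire sees.

1. Today, plot vector strength or, better, pairwise phase consistency across sessions, matching spike counts. Similar values would implicate the cutoff.
2. Tomorrow, run two filmed ten-minute blocks an hour apart, checking delivered current, and compare quiet wakefulness only. If that improves agreement, suspect state or spike counts.
3. Repeat a few days later. Agreement only within days suggests unit turnover, especially if waveforms change.
4. Inspect the locked waveforms, since stimulus artifact and 60 Hz mains can both pass Rayleigh. Test sham blocks too.

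If you're stimulating the cerebellum, also check the lost channels' phase histograms for two opposite peaks, which cancel in Rayleigh. They may be uncommon in awake rats, but if present, test doubled phases too.

For the lesion study, collect three baselines and compare each rat's mean locking across all good channels, ideally against sham lesions.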